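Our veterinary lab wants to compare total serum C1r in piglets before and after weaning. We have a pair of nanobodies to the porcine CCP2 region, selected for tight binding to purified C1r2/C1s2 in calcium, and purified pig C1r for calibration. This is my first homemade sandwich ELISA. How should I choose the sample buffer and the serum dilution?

Most people would keep the calcium buffer used for selection and titrate the serum until it lands on the curve. That can leave you with almost no signal from a sample rich in C1r. Calcium holds C1r together with C1s and C1q, and the assembled C1 probably obstructs CCP2 epitopes that are reachable on the tetramer. Merely omitting calcium and diluting a hundredfold may fail too.

Break up the complex on purpose with 5 mM EDTA in PBS, 0.05% Tween-20 and 0.5% BSA, adding no calcium. Start the serum at 1:100, and make all further dilutions and calibrators in the same solution. Give the plate two hours at 37 °C before washing and detection. Use the dilutions that fall within the curve, and make sure they agree after correction.

The approach has little validation behind it, and your porcine epitopes may already be exposed. Find out by assaying one serum and your purified protein with and without chelator. An improvement restricted to serum points to released epitopes, although it does not prove complete recovery.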